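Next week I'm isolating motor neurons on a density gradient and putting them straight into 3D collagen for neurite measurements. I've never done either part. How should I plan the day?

Allow about six hours, and rehearse the dissection and a cell-free gel this week, since those are the likeliest places to lose time. I'm assuming embryonic spinal cords, around E13 mouse or E14 to E15 rat, as adult tissue needs a different protocol.

The day before, prepare Neurobasal with B27, GlutaMAX and 2% horse serum. Add BDNF, GDNF and CNTF at 10 ng/mL each on the morning, and put the collagen reagents on ice.

Spend up to 90 minutes dissecting into cold HBSS, removing the meninges and dorsal root ganglia. Allow another hour for dissociation, using 0.025% trypsin for 8 to 10 minutes at 37°C, then quenching and triturating gently with DNase. Layer the cells over about 6% iodixanol in L-15 (OptiPrep stock is 60%) and spin at 800 g for 15 minutes in a swinging bucket with the brake off. Collect the interface band, dilute it in 10 mL medium and pellet through a 4% BSA cushion at about 300 g for 5 to 10 minutes. Wash once more, then count. A few percent iodixanol can stop collagen from setting, but these washes should leave too little to matter.

Only then neutralize the collagen on ice with 10x medium and NaOH, aiming for pH 7.4 and 1 to 1.5 mg/mL after adding cells. Mix the cells in last, at about 100,000 to 200,000 per mL so neurites remain traceable. Spread 30 to 50 µL per glass-bottomed well, set for 30 minutes at 37°C in a humidified incubator, and gently add warm medium. Prewarming the plate helps the gel set before the neurons sink.

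Plate some cells on polyornithine and laminin too. If only those grow, troubleshoot the gel, and if neither grows, suspect the isolation. With a poor yield, make fewer gels at the same density. Take z-stacks at 24 and 48 hours, exclude cells touching the glass, and trace in 3D with Fiji's SNT. Confirm identity with Islet1/2 or HB9 staining.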